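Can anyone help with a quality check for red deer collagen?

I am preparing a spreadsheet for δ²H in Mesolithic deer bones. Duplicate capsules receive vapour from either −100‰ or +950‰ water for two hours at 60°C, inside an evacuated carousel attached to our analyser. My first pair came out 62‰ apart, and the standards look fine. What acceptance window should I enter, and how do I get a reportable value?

Best answer: Centre your window on 60–65‰, and treat roughly 45–105‰ as plausible. Your pair is ordinary. Online equilibration at those settings exchanges about 6% of collagen hydrogen, usually 5–10%.

Resist building the window around the widely quoted 17–25%. That range mostly reflects offline work, possibly inflated by water re-adsorbed before analysis. Even cut in half, it would have you rejecting this pair and extending the equilibration for nothing.

Divide each separation by α times the gap between waters, and report the fractionation factor α that you chose. With α = 1, your exchangeable fraction is f = 62/1050, or 5.9%. Using 1.08 gives 5.5%, so that choice hardly changes the diagnosis. Keeping α = 1, report the non-exchangeable value as (δmeasured − f × δwater)/(1 − f), using the water that capsule received.

Flag fractions near zero for a vapour delivery check, and those well above 11% for dampness or contamination. Experience elsewhere is mixed, so confirm the window with repeat pairs on your instrument, and give every bone its own f.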